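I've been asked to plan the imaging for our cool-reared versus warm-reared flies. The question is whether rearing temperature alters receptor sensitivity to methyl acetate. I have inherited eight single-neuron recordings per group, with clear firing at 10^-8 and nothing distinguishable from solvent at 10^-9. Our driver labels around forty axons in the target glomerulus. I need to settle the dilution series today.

I'll include 10^-9 and go lower to bracket threshold. Eight cells could easily hide one extra spike each, whereas forty axons imaged together raise detectability up to sixfold (d′ = Δr√N/σ, for rate increase Δr, N axons and trial-to-trial deviation σ). So I expect a small signal, though I must verify that on our rig. I'll measure the whole glomerulus, average repeats per fly and compare with solvent. Rearing could also alter synapses and terminal calcium without altering firing, so any sensitivity claim needs both groups' spike dose-response curves.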